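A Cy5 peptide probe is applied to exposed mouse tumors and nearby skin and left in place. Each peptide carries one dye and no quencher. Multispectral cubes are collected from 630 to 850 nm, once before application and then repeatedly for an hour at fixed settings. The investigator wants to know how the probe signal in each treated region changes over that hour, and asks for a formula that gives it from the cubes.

The peptide has no quencher, so it has no switch between a dim state and a bright one. With a quenched probe left on tissue, the intact form can glow with a spectrum different from the activated form. It then needs its own reference, measured on freshly treated skin, or its light is mistaken for activation. Here those two states do not exist, and the usual single dye spectrum is appropriate.

Start from the fact that independent sources of light add. Before application, a pixel contains only tissue autofluorescence and any contribution from the stage:

I(λ,pre) = b·Tissue(λ) + s·Stage(λ).

Each animal's first cube therefore supplies both background references, one from tissue and one from bare stage.

Application adds one emitter. At dilute concentrations, changing its amount scales its spectrum while preserving its shape, which gives:

I(λ,t) = d(t)·Dye(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).

To obtain Dye, select a well-labeled, unsaturated tissue region and subtract that region's pre-probe spectrum. Hold all three references fixed. Since no source contributes negative light, fit every pixel of every cube by nonnegative least squares.

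Signals also add across pixels, so let D(t) be the sum of d over a treated region. Its pre-probe value represents background assigned to the dye channel and should be subtracted. For treated area A, the result is:

S(t) = [D(t) − D(pre)] / A.

Divide by applied volume too if it varies, and plot S against time for tumor and skin. Pooling and drainage will move this curve, and properly so, because the question concerns signal from all the probe present.

Inspect the fit residuals as in any unmixing. A second, nearly identical dye reference would only let noise shift signal between two weights. Proceed with one dye spectrum and baseline subtraction.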